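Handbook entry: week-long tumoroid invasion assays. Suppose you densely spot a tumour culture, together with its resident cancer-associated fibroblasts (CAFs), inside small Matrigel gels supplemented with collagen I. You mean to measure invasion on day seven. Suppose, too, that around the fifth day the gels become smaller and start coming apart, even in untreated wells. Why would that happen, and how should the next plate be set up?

Raising the collagen content makes these seeded gels contract and break down, typically after about five days. This is established for head and neck cultures, and no safe collagen dose has been defined. The reason remains open: collagen may stimulate CAFs to pull harder, or a mixed gel, particularly one with less Matrigel, may be easier to draw together. The procedure is the same in either case.

1. Expand cells in complete Endothelial Cell Growth Medium 2 mixed 1:1 with CAF-conditioned DMEM/F12 containing 10% serum. On plastic, endothelial medium alone yields spheroids without CAFs. Watch the flasks, because cultures on plastic eventually contract even in the mixture.
2. Set 30 µL of pure 4 mg/mL Matrigel per well of a 96-well imaging plate for two hours. Omitting collagen is the key change, as it preserves the gel and keeps shrinkage from passing for a treatment response.
3. Spot 5,000 cells at one point on the surface, the format that holds for seven days. For invasion within the gel, instead add 10 µL more Matrigel and inject the cells in 5 µL into its centre before it sets.
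4. Feed with the 1:1 mixture. It produces large, invasive tumoroids, whereas ordinary serum medium leaves them small and non-invasive.
5. Confirm stability and invasion for injected cells, longer assays or other tumour types, since these go beyond the established format.
6. If you need collagen fibres, first seed your intended blend and pure Matrigel, with cell-free gels alongside. Use assay medium and photograph whole gels daily for the full duration. This reveals contraction, though not its cause.
7. Act on the photographs. If cell-free gels fail, correct the preparation. If only seeded collagen gels shrink or tear, drop collagen or finish before contraction starts. If seeded Matrigel also contracts, shorten the assay. If collagen gels remain intact while tumour cells and CAFs grow, keep them and recheck each isolate.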